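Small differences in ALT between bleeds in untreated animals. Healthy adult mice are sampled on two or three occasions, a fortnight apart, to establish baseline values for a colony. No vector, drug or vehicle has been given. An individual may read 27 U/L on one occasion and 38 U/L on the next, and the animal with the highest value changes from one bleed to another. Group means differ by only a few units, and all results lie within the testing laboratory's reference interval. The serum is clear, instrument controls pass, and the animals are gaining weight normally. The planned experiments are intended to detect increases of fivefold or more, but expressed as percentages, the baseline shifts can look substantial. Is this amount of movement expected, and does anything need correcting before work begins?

Yes, that much movement is expected, and nothing needs correcting. A change from 27 to 38 U/L is ordinary variation from feeding, time of day, handling and assay imprecision at low activity. Stable group means and a different animal on top each time are what you would expect from healthy mice fluctuating around a common baseline.

The percentages look large only because the starting number is small. That 11 U/L shift is about 40%, whereas a fivefold increase would put these animals at roughly 135 to 190 U/L.

Use the bleeds you have as the colony baseline and begin the work, keeping the collection method, time of day and laboratory consistent. Report absolute values, and calculate fold changes against the concurrent control group, since dividing by one animal's single low reading can exaggerate its response.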